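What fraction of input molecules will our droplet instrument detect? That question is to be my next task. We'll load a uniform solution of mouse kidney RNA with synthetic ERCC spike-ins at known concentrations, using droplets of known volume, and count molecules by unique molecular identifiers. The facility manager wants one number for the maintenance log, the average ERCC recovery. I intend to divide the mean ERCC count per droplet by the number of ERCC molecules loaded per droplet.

A hasty noise baseline drawn from ERCCs would overstate gene noise in some RNA-solution droplet controls, where spike-ins fluctuate more than the sample's genes, which are nearly Poisson after allowing for droplet totals. Labs' findings vary, so setting such a baseline calls for comparing both locally.

But my number is an average recovery of the spike-ins themselves. Extra scatter doesn't bias a mean, and I'm inferring nothing about gene variance. I'll divide observed by loaded molecules as planned and log the ERCC recovery.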